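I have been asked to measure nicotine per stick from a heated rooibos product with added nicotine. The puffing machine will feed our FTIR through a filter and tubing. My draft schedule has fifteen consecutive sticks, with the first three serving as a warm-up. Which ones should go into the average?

Those three warm-up sticks could be my least delayed readings. With IQOS, unlike reference cigarettes, nicotine starts in step with the volatile gases and then arrives ever later. Rooibos might differ, so I'll track lag and tail-inclusive yield over ten sticks from clean tubing and a new filter, then clean, refit and see whether another stick recovers the signal. If both hold steady, everything counts. If they drift, I'll try three-stick runs, resetting likewise each time, and let direct pad collection judge their accuracy. I'm keeping the first three.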